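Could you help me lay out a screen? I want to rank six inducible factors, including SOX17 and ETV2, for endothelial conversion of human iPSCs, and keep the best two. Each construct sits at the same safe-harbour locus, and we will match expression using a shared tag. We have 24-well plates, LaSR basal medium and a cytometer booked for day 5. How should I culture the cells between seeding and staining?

Most people would worry first about unequal expression, but your common locus and matched protein levels cover that.

I would look harder at the idea of getting one league table from candidates that may have different needs. Treating them identically seems fair, yet whichever routine you pick may suit some and handicap others. The order then partly records your choice of routine.

For you, the easy choice would be to seed once and feed with the LaSR basal on your shelf. That can understate both of your named factors, for reasons still unresolved. SOX17 can move from below 5% VE-cadherin positivity to roughly 44% when replated, though lines differ. ETV2 can move from roughly 30% conversion to above 90% in plain DMEM/F12, with no passage at all. You might discard the very two you should keep.

So give every factor six conditions before ranking it: LaSR basal, mTeSR and plain DMEM/F12, each with and without replating. Hold the maintenance medium and any added growth factors constant, and include uninduced controls. Start induction near 10% confluence with at least 500 ng/mL doxycycline. For the replated wells, use Accutase on day 2 and seed about 18,000 cells/cm² onto laminin-511 fragment with 5 µM Y-27632, continuing induction. Score VE-cadherin, CD34 and CD31 separately, and compare the factors at their own best conditions.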